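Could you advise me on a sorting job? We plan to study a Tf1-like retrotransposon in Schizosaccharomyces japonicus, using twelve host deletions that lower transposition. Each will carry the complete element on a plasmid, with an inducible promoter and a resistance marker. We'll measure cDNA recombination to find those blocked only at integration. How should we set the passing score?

Your score will come from a control with one activity disabled, so consider what else gets disabled with it. Functions share parts, and when two fail together, the intended one is blamed for everything. Trimming a protein's docking site for its partner 14-3-3, for example, also hinders addition of the phosphate that docking needs, so cells exaggerate the loss of affinity.

The customary control here, an integrase frameshift, removes a whole protein that your deletions should retain. I suspect it would set the score too low and admit earlier defects.

In Tf1, integrase raises recombination even without catalysis. Inactive protein gives about 67% of wild type and a frameshift about 45%, so a mutant matching the frameshift is a third short and cannot be called integration-specific. Your element may differ, so run its frameshift beside several active-site substitutions, confirmed to stop integration and preserve protein levels. Count recombinants per viable cell, and put the passing score just below the substitutions' mean.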